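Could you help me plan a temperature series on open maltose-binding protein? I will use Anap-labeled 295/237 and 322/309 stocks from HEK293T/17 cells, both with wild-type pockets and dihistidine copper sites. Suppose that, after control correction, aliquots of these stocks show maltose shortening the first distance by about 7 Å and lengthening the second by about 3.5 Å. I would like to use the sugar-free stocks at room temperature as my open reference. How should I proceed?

Use them as you propose. Trouble arises when protein from these cells reads closed and ignores maltose despite thorough purification, and that calls for W340A. In your scenario, maltose moves both pairs in the expected directions, by nearly the crystallographic 8 and 4 Å. Slightly smaller shifts are normal, so the open assignment is already supported.

At each temperature, divide the fraction of fluorescence remaining in copper by that of your control without the dihistidine site, and subtract from one to obtain efficiency. Keep the wild-type pockets, and compare the series with your sugar-free room-temperature reference.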